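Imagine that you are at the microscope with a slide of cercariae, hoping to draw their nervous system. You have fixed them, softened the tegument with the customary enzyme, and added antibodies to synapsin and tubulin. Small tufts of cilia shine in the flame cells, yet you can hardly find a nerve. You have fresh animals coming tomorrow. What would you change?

Most of you will want a longer digest to let more antibody in. But antibody has already reached those flame cells. The enzyme, Proteinase K, can destroy what antibodies recognize, and structures differ in their vulnerability. Synapsin staining suffers, and neural tubulin staining often vanishes within minutes while flame cells keep theirs. So tomorrow, leave the protease in the freezer. Give the animals two hours in 4% formaldehyde, rinse them, and follow with twenty minutes in 1% SDS in PBS. When nerves are dim, ask whether the epitope survived.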